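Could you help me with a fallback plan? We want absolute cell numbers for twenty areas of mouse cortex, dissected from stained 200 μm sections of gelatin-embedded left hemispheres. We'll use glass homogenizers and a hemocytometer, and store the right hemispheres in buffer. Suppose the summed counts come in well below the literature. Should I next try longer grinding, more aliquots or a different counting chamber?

All three options act late, after the specimen has been cut up and moved about many times. Repeated handling tends to take a small toll on every fragment, and nothing done at the measuring end can restore material that never arrived.

For cortex sectioned and subdivided like yours, sums run about 25-30% below intact counts even when every visible piece is collected. The likely reason is an accumulation of minor losses in cutting, trimming and transfer, though nobody can yet apportion them. More aliquots would give you a more precise underestimate, and you could spend weeks adjusting a homogenization that was already adequate.

Go to the stored right hemispheres first. Dissect each cortex without sectioning it, matching the left side's boundaries and white matter, and count it whole. If these totals agree with independent counts of the same structure while the sums fall short, that points to the sectioning workflow. If they are low as well, look at your counting and anatomical definitions.

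Then calculate F = intact total / sum of areas for each mouse, and multiply that mouse's areas by its own F before averaging. Expect about 1.4, check that it is similar between animals, and publish the raw counts and factors alongside the corrected values.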